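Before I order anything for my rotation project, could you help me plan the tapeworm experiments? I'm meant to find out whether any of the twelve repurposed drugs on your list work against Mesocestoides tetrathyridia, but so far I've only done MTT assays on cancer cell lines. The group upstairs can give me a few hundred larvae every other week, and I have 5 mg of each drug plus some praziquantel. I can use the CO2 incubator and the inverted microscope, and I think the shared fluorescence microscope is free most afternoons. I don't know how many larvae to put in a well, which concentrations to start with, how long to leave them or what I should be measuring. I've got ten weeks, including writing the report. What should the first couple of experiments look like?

Use your first batch to learn what healthy and damaged larvae look like, and the second to screen all twelve drugs. I'd measure movement and shape on the inverted microscope, which needs little kit and lets you follow the same larvae daily.

For the pilot, wash the larvae well and put five similarly sized ones per well in a 24-well plate, with 1 mL of RPMI 1640, 10% FBS and penicillin/streptomycin, at 37 °C in 5% CO2. Ask upstairs whether they prefer another medium, and use wide-bore tips. After resting them overnight, set up triplicates of medium alone, 0.2% DMSO, praziquantel at 0.1, 1 and 10 µM, and heat-killed larvae (60 °C for 15 minutes). That takes 90 larvae. At 2, 24, 48 and 72 hours, take short videos while the plate is warm, score movement from 0 to 3, and note contraction, blebbing and surface shedding. You want about 90% of controls still active at the end.

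For the screen, make 10 mM DMSO stocks where solubility allows and freeze aliquots. Test each drug at 20 µM in triplicate alongside DMSO and praziquantel, which takes 210 larvae. Check for crystals and score with the labels hidden. If controls stay healthy, continue to day seven with fresh medium and drug every two or three days, since some drugs act slowly. Then wash and watch for recovery over 48 hours, because still larvae may only be paralysed.

Use batches three and four for independent dose-response runs on your best two or three drugs, with six threefold dilutions from 30 µM. Paralysed larvae may stay alive for days even at high doses, so report these curves as motility inhibition, and only say a drug kills if a viability stain agrees. After the last reading, wash three times in warm PBS, add 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37 °C in the dark, and image. Green only means viable and red only means dead, with mixed ones counted separately. Treat wells as your replicates within each run, and keep the last two weeks for writing.

Order plates, medium, serum, antibiotics, DMSO and tips, and borrow or buy the two dyes. That staining recipe is for juvenile flukes and may need adjusting, so test it on your pilot's live and heat-killed larvae first. Book the four batches now, and ask for spare larvae to practise pipetting.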